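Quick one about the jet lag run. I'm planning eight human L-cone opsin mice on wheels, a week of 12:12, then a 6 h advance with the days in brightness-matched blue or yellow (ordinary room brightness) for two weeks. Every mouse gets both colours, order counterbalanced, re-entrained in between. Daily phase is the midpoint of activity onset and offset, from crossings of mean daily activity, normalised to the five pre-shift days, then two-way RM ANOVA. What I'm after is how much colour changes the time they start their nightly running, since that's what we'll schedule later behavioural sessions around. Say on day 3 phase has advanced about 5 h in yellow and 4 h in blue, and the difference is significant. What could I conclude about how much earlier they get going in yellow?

Suppose sessions were scheduled an hour earlier in yellow and missed the start of running, despite sound brightness matching and counterbalancing. The faulty step would be treating the midpoint as the onset. A one-hour midpoint difference means only that the onset and offset differences sum to two hours. Baseline normalisation cannot separate them.

Unequal shifts are likely here. After a six-hour advance, lights come on during the old active period and can suppress running immediately, while onset falls in darkness and follows the clock over several days. If dawn pinned both offsets at a six-hour advance, onsets would have advanced four hours in yellow and two in blue, a two-hour difference. If instead yellow simply ended running two hours sooner, onsets could be identical. Both cases give the stated midpoints, so the error could equal the whole apparent effect.

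The result shows that the activity midpoint has advanced about an hour further in yellow by day 3, but it does not establish how much earlier running starts. The onsets already extracted will answer that. Compare each mouse's baseline-normalised onset between colours, day by day, check the threshold crossings against actograms, and schedule from those times. Analyse offsets separately, and expect any onset gap to narrow as re-entrainment finishes.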